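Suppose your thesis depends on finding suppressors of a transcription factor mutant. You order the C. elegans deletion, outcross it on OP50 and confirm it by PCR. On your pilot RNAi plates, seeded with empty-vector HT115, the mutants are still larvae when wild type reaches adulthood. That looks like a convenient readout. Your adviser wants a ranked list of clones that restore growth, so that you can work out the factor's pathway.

First, compare your mutant with an independent allele on pure empty-vector HT115. Ideally, use a CRISPR deletion made in your wild type. Your whole pathway depends on which gene causes that delay, and PCR cannot tell you. RB2355, for example, carries a background mutation in the copper importer gene chca-1 that barely shows on OP50 but roughly doubles development time on HT115 without RNAi. Screen such a strain and you may collect modifiers of copper deficiency.

Include the received stock and wild type, and run both diets. Start with bleached eggs, because even 1% OP50 can mask the defect. Time development to mid-L4 in three replicates of over 50 animals, allowing at least five days. If a comparable null grows normally, suspect your stock's background and rethink the readout using the new allele.

To keep the original allele, outcross it and establish several homozygous lines. A second mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n. After six, that is about 2% if unlinked, but 74% at 5 cM. So retest every line on pure HT115, keeping siblings on OP50, and choose those that retain your allele and match the independent one. Healthy homozygotes, or slow lines lacking your allele, point to a separate cause. Delay in every line could still mean linkage.

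If delay persists, try 10 µM copper chloride. Rescue suggests copper deficiency without identifying the gene. Map and sequence the mutation, confirm it by transgenic rescue, and select recombinants by genotyping both loci. Supplementing the screen would merely hide it.

Now choose your scoring time, compare each clone with the same genotype on empty vector, and confirm hits in the independent allele.

The evidence covers one gene in one stock, so your delay may be genuine. If independent alleles share it and the intended gene rescues it, go and find your suppressors.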